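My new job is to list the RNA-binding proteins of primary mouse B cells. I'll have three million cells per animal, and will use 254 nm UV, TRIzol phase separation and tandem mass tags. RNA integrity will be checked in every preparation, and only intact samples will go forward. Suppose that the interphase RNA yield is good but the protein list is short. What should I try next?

Degradation would be most people's first thought, but degraded samples won't have passed the integrity check.

The telling point is that I'd be collecting a scaffold in order to study its cargo. A scaffold can be pulled out by a few fastened pieces, while all the unfastened cargo is lost. Polishing the collection step can't bring that back.

Here, good RNA recovery would say little about protein, because UV probably fastens only a sliver of what is bound. I could spend more mice on better extractions and still underestimate the B cell's repertoire.

So I'd change the crosslinker. In HEK293T, gentle formaldehyde fixation gives much more protein than UV without losing RNase dependence or admitting H3 and actin. Whether B cells follow suit needs testing. I'd split one pool into formaldehyde, UV, uncrosslinked and no-RNase preparations, fixing at 0.1% in PBS for 10 minutes and quenching with 125 mM glycine for 5. Equal fractions should show stronger, RNase-dependent hnRNP C and SRSF1, and neither non-binder. If they do, formaldehyde makes the list, and UV checks the key entries for direct binding.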